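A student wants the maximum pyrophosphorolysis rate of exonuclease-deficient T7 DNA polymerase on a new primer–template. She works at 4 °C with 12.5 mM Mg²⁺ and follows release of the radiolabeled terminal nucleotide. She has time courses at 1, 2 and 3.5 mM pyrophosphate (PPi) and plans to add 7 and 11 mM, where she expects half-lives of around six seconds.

**How can she exceed Mg-PPi's solubility of roughly 5 mM?** She should withhold Mg²⁺ until the reaction starts. Precipitation needs approximately 30 seconds, so a 20-second course covers three half-lives.

**Should she scale rates by calculated metal occupancy?** No. Reverse chemistry is nearly a hundred times faster than nucleotide release, which probably cushions the loss of free Mg²⁺. Scaling could underpredict her top rate severalfold. She should use k = kmax[PPi]/(Kd,app + [PPi]).

**What needs checking?** Support covers only one set of conditions, so she should time turbidity and confirm that rates remain hyperbolic.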